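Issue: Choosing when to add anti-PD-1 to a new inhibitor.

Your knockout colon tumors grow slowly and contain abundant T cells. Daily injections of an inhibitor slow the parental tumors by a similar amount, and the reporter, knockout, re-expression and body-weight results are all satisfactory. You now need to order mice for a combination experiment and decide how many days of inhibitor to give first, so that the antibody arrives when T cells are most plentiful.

Postpone the combination until you know that the inhibitor brings T cells in at all. Systemic dosing exposes leukocytes and their precursors, and your controls cannot exclude harm to them. Acriflavine, for example, can mimic the growth effect of Ago2 deletion while cutting tumor leukocytes by roughly half. A lead-in with such a drug could remove the cells that anti-PD-1 needs.

1. Look up whether your compound has activities that damage proliferating cells.
2. Measure CD45+ cells and T cells per milligram against vehicle near day five and afterward. Follow any decline into blood, spleen and dosed knockout tumors.
3. Run drug against vehicle, and knockout against parental cells, in both intact and Rag2-deficient mice. Calculate R = mean intervention volume / mean control volume, and test the intervention-by-host interaction on log volumes. An equally low R in both hosts means adaptive immunity is dispensable.

If the drug matches the knockout in both infiltration and immune dependence, schedule the antibody from the drug's own time course. Otherwise, evaluate another inhibitor first. Reversal is thinly documented and reports disagree, so let these measurements decide.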